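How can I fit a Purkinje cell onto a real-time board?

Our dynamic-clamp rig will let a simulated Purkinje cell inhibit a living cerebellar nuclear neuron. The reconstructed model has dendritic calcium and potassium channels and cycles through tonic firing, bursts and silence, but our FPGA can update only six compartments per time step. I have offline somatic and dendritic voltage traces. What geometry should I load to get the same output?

Best answer: Those traces come from two spike generators kept electrically apart. The soma fires tonically while potassium current restrains the dendrites, and bursts begin when dendritic calcium spikes escape. Simply merging branches shortens the tree, so expect the tonic phase to vanish even with membrane area corrected.

Spend one compartment on distance. Keep the soma, and merge the branches into three successive cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. Connect that chain to the soma through a cylinder carrying dendritic channels, initially 400 µm long and 3 µm across. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C, the original dendritic area over the new one.

Now tune the connector's length at your own axial resistivity, recalculating C each time. Lengthen it if bursts start immediately, and try both directions if they disappear. You want all three phases, with no calcium spikes during tonic firing and one per burst.

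These dimensions rest on one hand-tuned model, and the connector is artificial, so check synaptic responses offline too.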